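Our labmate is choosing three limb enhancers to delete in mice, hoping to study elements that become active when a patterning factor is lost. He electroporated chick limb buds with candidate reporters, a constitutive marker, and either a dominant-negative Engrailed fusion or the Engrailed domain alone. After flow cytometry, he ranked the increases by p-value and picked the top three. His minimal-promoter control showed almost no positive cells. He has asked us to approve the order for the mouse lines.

We recommend one more reporter comparison before he orders. A small p-value can come from a very consistent general rise, and a repressor fusion can produce such a rise across unrelated enhancers. He could spend a year on elements with no particular response to his factor. Neither existing control settles this, because the Engrailed domain need not reproduce the fusion's broad effects and the minimal promoter gives too little signal to show them.

He should retest the candidates beside an enhancer from an unrelated limb cell type, using the same vector and both effectors. It needs measurable activity, and the factor must not specifically govern it or its cells. For every construct, he should compute the fusion-to-control ratio of mean positive percentages. A candidate earns a mouse line only if it increases significantly and its ratio clearly beats the unrelated enhancer's in two independent experiments.

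A general rise of two- to fourfold is plausible, but the evidence comes from retina, so he must measure it in limb. If only one candidate clears it, only that line is supported so far.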